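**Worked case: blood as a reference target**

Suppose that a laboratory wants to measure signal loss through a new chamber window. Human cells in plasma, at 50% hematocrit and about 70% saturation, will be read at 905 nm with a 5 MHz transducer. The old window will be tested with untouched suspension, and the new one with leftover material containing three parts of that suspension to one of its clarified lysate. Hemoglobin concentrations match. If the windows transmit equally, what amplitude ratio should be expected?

The two references agree in chemical content and differ in microscopic structure. Such materials need not be optically interchangeable. Dissolving some of the particles in a suspension reduces scattering, which probably changes how much energy is deposited near the illuminated surface.

Here a quarter of the hemoglobin in the second target lies outside cells. The resulting change has to be known from measurement, since free hemoglobin still absorbs and the mechanism is unsettled. Under these conditions amplitude falls almost linearly with lysis, by roughly 1% per percent lysed. The expected ratio of new to old is therefore around 0.75–0.8, and an equally good window would be blamed for losing a fifth to a quarter of the signal.

Equal total hemoglobin does not make equal photoacoustic references, because the amplitude follows intact-cell hematocrit. The second target behaves like blood at about 38%. The laboratory should test both windows with the same well-mixed, unlysed suspension, holding geometry and saturation fixed and normalizing for fluence and gain. Spinning an aliquot before and after will show whether the hematocrit has held. A correction factor would be too uncertain, as the size of the drop varies between samples.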